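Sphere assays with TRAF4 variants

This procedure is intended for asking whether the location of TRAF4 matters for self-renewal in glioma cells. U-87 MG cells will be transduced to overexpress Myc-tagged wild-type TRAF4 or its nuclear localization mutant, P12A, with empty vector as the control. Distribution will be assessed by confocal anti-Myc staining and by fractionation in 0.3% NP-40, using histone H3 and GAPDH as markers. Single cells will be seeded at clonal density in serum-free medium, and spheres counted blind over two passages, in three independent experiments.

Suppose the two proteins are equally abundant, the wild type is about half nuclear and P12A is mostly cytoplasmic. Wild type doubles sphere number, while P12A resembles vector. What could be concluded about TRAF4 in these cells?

Detergent fractionation works best for soluble proteins that stay in their compartment during lysis. TRAF4 can associate with membranes and the cytoskeleton, so some could pellet with nuclei despite clean H3 and GAPDH markers. However, confocal imaging does not share that weakness, and agreement between the methods makes a large artefact unlikely.

Tagged overexpression assumes that excess protein is still sorted normally. Abundance might inflate the nuclear share, but equally abundant P12A stays cytoplasmic, arguing against indiscriminate overflow. The comparison also concerns the introduced proteins, so it holds even if endogenous TRAF4 is less nuclear.

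A localization mutant is assumed to retain its other functions. Equal abundance argues against gross instability, although a substitution could also disturb a binding interaction. Nothing here indicates that, but restoring activity by adding a heterologous nuclear localization signal to P12A would test it.

The results would show that overexpressed TRAF4 increases serial sphere formation in U-87 MG cells and that P12A removes both nuclear accumulation and this gain. The likeliest reading is that nuclear localization is needed for TRAF4 to enhance self-renewal as measured by this assay. Whether endogenous TRAF4 is required is a separate question for a depletion experiment.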